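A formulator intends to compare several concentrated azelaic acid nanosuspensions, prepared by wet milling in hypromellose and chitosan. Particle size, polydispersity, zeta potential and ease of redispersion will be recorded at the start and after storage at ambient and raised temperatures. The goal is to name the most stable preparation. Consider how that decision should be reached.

Would steady readings demonstrate stability?

No. Micron-sized needles can grow while all four measures look satisfactory, because light scattering chiefly sees the nanoparticles.

Which preparations are vulnerable?

Those finer than roughly 400 nm usually contain needles when freshly milled. Coarser ones also fail in the warm, so size clears none of them.

What should the formulator do?

Mill gently with cooling, then inspect undiluted samples at 200× and 500×, fresh and after ten days at room temperature and 40 °C. Eliminate preparations with needles beyond 2 µm before ranking the others.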